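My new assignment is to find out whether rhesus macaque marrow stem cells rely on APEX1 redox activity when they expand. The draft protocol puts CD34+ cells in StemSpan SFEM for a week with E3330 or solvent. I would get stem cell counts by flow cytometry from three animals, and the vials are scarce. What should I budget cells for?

I should save enough to check any negative result in albumin-free medium, alongside SFEM. With mouse cells, E3330 costs about half the stem cell yield in polyvinyl alcohol medium, while SFEM shows no defect even with more drug. Macaque cells may or may not behave that way. I will give each animal's reserve drug and vehicle in both media, make sure the controls grow, and compare treated-to-vehicle ratios of absolute counts. A loss without albumin means I pursue the target there. No loss in either means I report no detectable effect and move on.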